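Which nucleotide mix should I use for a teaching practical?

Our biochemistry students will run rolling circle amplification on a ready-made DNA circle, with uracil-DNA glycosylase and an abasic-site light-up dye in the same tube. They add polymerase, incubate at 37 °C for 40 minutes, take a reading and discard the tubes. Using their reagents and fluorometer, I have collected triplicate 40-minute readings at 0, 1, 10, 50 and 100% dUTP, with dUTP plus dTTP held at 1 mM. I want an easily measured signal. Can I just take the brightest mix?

Most people would subtract the background, average the triplicates and take the highest value, and for your practical that is correct.

That approach goes wrong when a brief pilot is used to choose conditions for an amplification lasting several hours or overnight. In this chemistry, uracil-rich mixes lead for something like the first 100 minutes, but mixes below about 2% dUTP can overtake them afterward. The pilot then ranks the tubes at the wrong moment.

Your students read at 40 minutes and throw the tubes away. That is well within the early period, and it is also exactly when you took your measurements. The crossover time is only loosely established, but your choice does not depend on it, because you already have data at the endpoint that matters.

Go ahead as follows.

1. Average the three dUTP-free readings. This gives the background from dye and DNA when no uracil has been incorporated.

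2. Subtract that value from every other reading, and calculate the mean and standard deviation for each mix.

3. Choose the largest corrected mean. At this incubation time you should expect it to be 50 or 100% dUTP. If those two are indistinguishable within their scatter, use whichever is easier to prepare.

4. Make the class mix with the same 1 mM combined dUTP and dTTP, and with the same circle, enzymes and dye concentration that you tested.

5. Give each group a dUTP-free tube so that they can do their own subtraction.

6. Have them time the 40 minutes from polymerase addition. Stagger the starts if they share a fluorometer, since a tube waiting in the queue can go on gaining signal.

You do not need an overnight time course or a finer series around 1%. Such a low fraction supplies labeling sites slowly and would probably just give your class a weaker reading.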